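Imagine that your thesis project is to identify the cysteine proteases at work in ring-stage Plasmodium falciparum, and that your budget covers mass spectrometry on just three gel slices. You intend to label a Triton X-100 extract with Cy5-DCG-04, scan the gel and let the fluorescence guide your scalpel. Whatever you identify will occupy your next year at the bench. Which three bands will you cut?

Cut the brightest three, and you could spend that year on proteins that aren't proteases at all. The standard probe, an ethyl ester, lights up a number of proteins in these extracts, and just a few are active cysteine proteases. So first let it sit for an hour in 10 mM NaOH with 10% DMSO, which makes it more selective. Then label at 1 µM for an hour at pH 5.5, beside a portion given 10 µM ALLN half an hour earlier. Load the two lanes equally, and cut only bands that the inhibitor wipes out.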